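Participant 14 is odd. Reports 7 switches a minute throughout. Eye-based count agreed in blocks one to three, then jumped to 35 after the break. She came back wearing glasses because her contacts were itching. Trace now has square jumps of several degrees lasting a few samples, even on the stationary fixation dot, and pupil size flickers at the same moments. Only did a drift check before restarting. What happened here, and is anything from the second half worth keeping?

Her glasses almost certainly confused the tracker. Reflections from the lenses can make it briefly misidentify the pupil or corneal reflection, so gaze and pupil size jump together, and your script counts the jumps as switches. Real eyes don't go several degrees and back within a few samples, and a drift check can't fix this.

Some of the second half is worth keeping:

- Her button reports are probably fine, provided she could still fuse the display with glasses on.
- The eye-based switches may be recoverable. Flag abrupt pupil changes and impossible velocities, mask about 50 ms either side before smoothing, and rescore per usable minute. Check that this leaves blocks one to three essentially unchanged and that the recovered switches line up in time with her presses.
- Absolute gaze position, velocity gain and pupil size aren't trustworthy, because the optics changed after calibration.

If you lose more than your usual limit (20 to 25% is reasonable) or the timing still disagrees, use only the first three blocks of eye data and document why.

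Next time, treat any eyewear change as a new setup. Clean the lenses, angle the camera or frames to move the glare off the pupil, reset the thresholds, and run a full calibration and validation.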